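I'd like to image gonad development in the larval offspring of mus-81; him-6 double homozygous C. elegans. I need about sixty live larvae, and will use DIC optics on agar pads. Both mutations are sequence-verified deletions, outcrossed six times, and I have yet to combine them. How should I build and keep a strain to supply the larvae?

Stray mutations are the usual worry, but six outcrosses make them a lesser concern. The open question is how the parents will be maintained. An aid to stock keeping is easily assumed irrelevant once it has segregated away, yet the descendants' phenotype can depend on which aid was used.

Here that aid is the balancer. If you put the sicker mutation, him-6, over nT1, expect the resulting double homozygotes to give no viable progeny. You might abandon the imaging as impossible. With hT2-derived mothers, about 15–20% of eggs hatch. The difference is unexplained, and has been compared directly in only one laboratory.

So keep him-6 homozygous and balance mus-81 over GFP-marked hT2. Freeze the stock early, because him-6 destabilizes the genome. Pick non-green L4s from green mothers and collect at least 400 of their eggs for sixty hatchlings, with extra for handling losses. If none hatch, recover the doubles by another route before blaming the genotype.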